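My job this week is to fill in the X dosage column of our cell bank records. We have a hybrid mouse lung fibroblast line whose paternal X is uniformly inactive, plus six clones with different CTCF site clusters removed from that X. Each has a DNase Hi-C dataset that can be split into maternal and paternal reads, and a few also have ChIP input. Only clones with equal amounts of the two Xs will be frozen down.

A quick tally could make me reject perfectly balanced clones for carrying an extra inactive X. Pairs within one chromosome overrepresent that homolog, and the clones whose folding changed could look worst. I would lose the most interesting ones. Using the unedited line as a denominator is no protection, because its bias may be smaller than theirs.

The column must come from contacts between chromosomes only. After deduplication, I'll keep such pairs if both ends reach MAPQ 30, excluding maternal X to paternal X contacts. I'll call parentage separately at each end. With P and M as paternal and maternal counts, I'll enter [P(X)/M(X)] / [ΣP/ΣM], summing over autosomes that aren't clear allelic outliers.

I'll flag values beyond the range of similarly scaled autosomes. Near 2 suggests an additional inactive X, near 0.5 an additional active X, and near 0 loss of the inactive one. Mixtures will land between these and 1.

Compaction or nuclear position might influence even these counts, so I'll compare with ChIP input wherever we have it. Absolute numbers will need karyotypes.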